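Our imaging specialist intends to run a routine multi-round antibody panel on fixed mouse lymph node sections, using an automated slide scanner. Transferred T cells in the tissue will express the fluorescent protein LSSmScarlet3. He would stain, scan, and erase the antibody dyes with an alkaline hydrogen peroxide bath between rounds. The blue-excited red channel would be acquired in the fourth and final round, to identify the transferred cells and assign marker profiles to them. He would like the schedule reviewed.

The usual approach fits a genetic reporter into whichever round has room, assuming that bleaching removes only the antibody dyes. The flaw is that the reporter sits in every bath too. In buffered saline, purified LSSmScarlet3 is rendered nonfluorescent by just 0.3% peroxide for 15 minutes. Alkaline bleaching of fixed lymph node is a different case, and its effect has to be measured. If the protein responds similarly, transferred cells will be scored as host cells by round four.

Before the run, he should do the following.

1. Scan the reporter in two spare fixed sections.
2. Give one all three intended bleaching treatments, and keep the other in phosphate-buffered saline for equal periods.
3. Wash both and rescan the same cells, with automatic exposure switched off and all settings unchanged.
4. Divide each section's background-subtracted final intensity by its background-subtracted initial intensity, and count detectable cells at both times.

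Counting matters because a few bright survivors can make a slide look acceptable after the dim cells have disappeared. The saline section separates ordinary fading from the effect of the bath.

If both sections keep their signal and cells equally well, the schedule can stand, subject to one confirmation through the full panel.

If the bleached section loses more, the first thing to try is avoiding peroxide. The essential markers might fit into a single round of dye-conjugated antibodies, or be divided among neighbouring sections. If all the markers are needed on the same cells, he should scan the reporter before the first bath and align later rounds to that scan, using a nuclear stain as the guide. An antibody to the reporter is a further possibility, provided he first confirms its binding on bleached tissue.

My recommendation is to run the spare pair now, and move the reporter to round one if bleaching costs any signal.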